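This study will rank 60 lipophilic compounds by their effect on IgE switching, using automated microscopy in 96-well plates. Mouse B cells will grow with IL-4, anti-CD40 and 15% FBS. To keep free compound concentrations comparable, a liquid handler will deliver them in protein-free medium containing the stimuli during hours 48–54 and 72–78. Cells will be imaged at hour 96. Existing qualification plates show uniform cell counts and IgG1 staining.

The primary analysis will use wells given corticosterone during both dosing intervals. Protein-free medium lacks the serum glucocorticoids that sustain IgE switching, so unsupplemented plates would have a reduced signal even while passing IgG1 quality checks.

Calibration will precede screening. Cells from each animal will receive serum throughout, protein-free intervals alone, or those intervals with a corticosterone series beginning at 100 ng/mL, about 290 nM. Liquid exchanges and solvent will be equal. Cells will undergo a one-minute treatment with 0.1% trypsin, cold serum quenching, fixation and intracellular staining, so that the software does not score receptor-bound IgE.

We will compute (steroid − no steroid)/(serum throughout − no steroid) from the IgE-positive percentages and adopt the concentration closest to one. Values clearly above one will count as oversupplementation. We will recalibrate for new serum lots as a precaution, although lot effects are untested.

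Compounds will be ranked against same-plate vehicle wells containing identical corticosterone, with IgG1 reported alongside. Hits will be retested with and without steroid to assess whether they block its contribution.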